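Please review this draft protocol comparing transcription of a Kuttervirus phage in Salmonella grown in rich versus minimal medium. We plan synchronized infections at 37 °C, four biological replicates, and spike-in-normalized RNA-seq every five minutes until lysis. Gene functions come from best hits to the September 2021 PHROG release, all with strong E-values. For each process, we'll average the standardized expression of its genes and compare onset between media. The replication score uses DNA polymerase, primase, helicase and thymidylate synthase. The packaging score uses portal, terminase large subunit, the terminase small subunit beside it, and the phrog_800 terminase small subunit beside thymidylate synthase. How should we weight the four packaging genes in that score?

Your synchronization, replication and spike-ins should support a comparison of onset, with five-minute sampling limiting how small a shift you can resolve. Standardization also stops abundant transcripts from dominating. Equal weights would therefore be natural, provided all four genes really belong to packaging.

That requires each hit to identify the right family and each family to carry the right label. Your strong E-values support only the first step. PHROG labels are assigned to whole clusters, often from annotations inherited by their members, so a protein can match a mislabelled family extremely well.

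The portal, large terminase and adjacent small subunit form the expected set, with gene order supporting the small subunit's assignment. The phrog_800 gene is harder to accept. A phage ordinarily needs only one small subunit, and you already have a convincing candidate. This second one sits beside thymidylate synthase, which suggests a role in nucleotide metabolism or DNA modification. Location alone would not settle it, since related genes can be scattered in these genomes, but together with the redundancy it makes misannotation more likely than a second packaging subunit. I am inferring this from context and cannot establish the protein's actual function.

If it is co-transcribed with thymidylate synthase, it should rise with the replication genes, before the late packaging genes. After standardization it would supply a quarter of your packaging score, creating an early shoulder that could cross your onset threshold. If minimal medium delays late transcription more than earlier transcription, that shoulder could hide the very delay you want to measure. Replicates would reproduce the error, and a reduced weight would only dilute it. By contrast, omitting a true packaging gene costs you little when three good markers remain.

The risk of distorting onset is enough to exclude it. Give the portal, large terminase and adjacent small subunit one third each, and give phrog_800 zero weight, treating it as unassigned and leaving it out of both scores.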